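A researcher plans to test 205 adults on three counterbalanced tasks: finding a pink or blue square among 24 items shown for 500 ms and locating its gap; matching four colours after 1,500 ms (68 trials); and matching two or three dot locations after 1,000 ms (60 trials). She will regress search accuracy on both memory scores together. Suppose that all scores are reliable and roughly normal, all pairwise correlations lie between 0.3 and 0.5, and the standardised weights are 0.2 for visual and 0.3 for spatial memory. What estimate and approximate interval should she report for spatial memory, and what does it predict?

She should report a standardised weight of about 0.30 for spatial memory, with a 95% confidence interval of roughly 0.16 to 0.44. Among people with the same visual memory score, someone one standard deviation higher in spatial memory is predicted to be about 0.3 standard deviations higher in search accuracy.

Taking the correlation between the memory scores as 0.4, the model explains 0.2² + 0.3² + 2(0.2)(0.3)(0.4), or about 18%, of the variance. The standard error of the spatial weight is then √[0.82/(202 × 0.84)], or about 0.07, giving a margin of about 0.14.

Overlap between the memory scores could make their separate weights unstable if they correlated at around 0.8 or 0.9. At 0.3 to 0.5, however, the variance inflation factor is only 1.1 to 1.33. This widens the standard error by about 5–15%, which the interval already allows for, and does not bias the weight. Spatial memory therefore predicts search accuracy beyond visual memory, uniquely accounting for roughly 7–8% of its variance.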